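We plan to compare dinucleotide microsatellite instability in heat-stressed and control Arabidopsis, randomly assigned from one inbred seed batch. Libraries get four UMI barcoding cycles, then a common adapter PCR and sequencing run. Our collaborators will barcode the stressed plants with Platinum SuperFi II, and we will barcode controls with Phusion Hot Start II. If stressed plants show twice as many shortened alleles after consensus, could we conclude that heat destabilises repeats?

Inherited differences between groups would be most reviewers' first thought, but random assignment from an inbred batch answers that. However, your treatment changes together with a tool that can manufacture the outcome you count. Tools of the same class need not make that artefact equally often, and when it arises in the first copies, later agreement among reads can simply confirm it.

Here the tool is the barcoding polymerase, whose slippage shortens repeats just as a real contraction would. If your collaborators' enzyme slips more, heat will appear mutagenic even if it does nothing.

There is good reason to suspect that direction. On tetranucleotide repeats, SuperFi II can produce about double the stutter of Phusion, despite their both having proofreading and DNA-binding domains. The cause is unknown. Your common adapter PCR is no safeguard, as the barcoding enzyme can have the larger effect even on raw reads, and the fold difference survives consensus. Whether plant dinucleotide repeats show the same gap needs checking, but meanwhile your result would not establish an effect of heat.

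Split several control DNAs and barcode each with both enzymes, using the lots intended for the experiment and one adapter enzyme. Compare the fraction of shortened reads at each locus before and after consensus. An enzyme effect should appear as a gap between aliquots of identical DNA. Then barcode both groups with a single lot of whichever enzyme stutters less.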